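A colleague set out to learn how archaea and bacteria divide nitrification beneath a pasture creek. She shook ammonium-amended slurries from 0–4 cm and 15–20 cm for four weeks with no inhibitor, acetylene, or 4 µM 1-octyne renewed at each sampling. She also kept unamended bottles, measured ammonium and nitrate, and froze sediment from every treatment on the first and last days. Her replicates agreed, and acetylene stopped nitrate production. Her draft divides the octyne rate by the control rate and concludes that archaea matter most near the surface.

The conclusion depends on octyne having stopped the bacteria at both depths, which the draft does not show. Even a renewed dose can leave a tenth to over half of bacterial activity in sediment. Agreement among replicates shows precision, and the acetylene result says nothing about octyne.

Without growth, and with archaea unaffected, her ratio is R = a + f(1 − a), where a is the archaeal share and f the surviving fraction of bacterial activity. Weaker inhibition near the surface could therefore explain her whole trend. I recommend these revisions.

1. Most importantly, quantify bacterial and archaeal amoA in all the frozen samples. Bacterial growth alongside nitrate production under octyne indicates escape, assuming that growth requires ammonia oxidation.

2. Compare archaeal growth among treatments. Similar growth under acetylene suggests it is unrelated to nitrification, and abundance alone does not establish activity.

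3. Calculate rates from nitrate, because nitrogen released by sediment masks ammonium consumption.

4. If bacteria escaped, fit the four treatments jointly for each depth. For each group, use r = f × vmax × B × C/(K + C) and dB/dt = Y × r − k × B, with maximum rate per cell vmax, cell density B, ammonium C, half-saturation K, yield Y and decay k. Assume one amoA copy per archaeon and three per bacterium. Fix f at one without inhibitor and zero with acetylene, and estimate bacterial f under octyne. Nitrate production is the sum of both rates.

5. Use Bayesian fitting with literature priors, log-transform nitrate and gene counts, and give the sparse measurements extra weight. Add ammonium release, assimilation or independent archaeal growth where needed.

6. Integrate each group's uninhibited rate to obtain its share. Distrust poor fits, and identify parameters that simply reproduce their priors.

7. Assay comammox separately, or say the bacterial share may include them.

Evidence for this failure is limited and indirect, so testing several doses on fresh creek sediment would help. Meanwhile, the draft should report "octyne-resistant nitrification, which may include bacteria."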